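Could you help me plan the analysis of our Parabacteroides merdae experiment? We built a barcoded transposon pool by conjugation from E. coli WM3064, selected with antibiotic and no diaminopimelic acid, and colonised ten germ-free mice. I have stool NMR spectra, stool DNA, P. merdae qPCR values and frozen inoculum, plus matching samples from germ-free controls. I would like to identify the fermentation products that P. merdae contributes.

First, screen that stool DNA for E. coli by shotgun profiling or qPCR, including germ-free samples, extraction blanks and a WM3064 spike. The donor can get through your selection and into the mice, where P. merdae primers cannot see it. Verify positives using donor-specific markers and culture. Next, look for survivors in the inoculum on aerobic plates with and without diaminopimelic acid. If only P. merdae is detected, interpret the spectra and state your detection limit. Otherwise, report a mixed exposure and retest the key products using a donor-free culture.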